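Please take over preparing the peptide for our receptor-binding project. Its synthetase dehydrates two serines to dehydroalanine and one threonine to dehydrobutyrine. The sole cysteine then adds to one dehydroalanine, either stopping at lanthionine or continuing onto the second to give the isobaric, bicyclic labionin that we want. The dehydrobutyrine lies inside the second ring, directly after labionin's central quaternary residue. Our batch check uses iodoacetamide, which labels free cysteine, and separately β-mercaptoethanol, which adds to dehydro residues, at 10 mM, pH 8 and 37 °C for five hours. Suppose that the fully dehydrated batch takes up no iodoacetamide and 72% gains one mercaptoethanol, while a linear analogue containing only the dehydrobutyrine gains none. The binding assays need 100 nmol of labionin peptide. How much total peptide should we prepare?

The tempting calculation is that 72% is lanthionine, leaving 28% labionin, so I would need about 360 nmol. I should see what each molecule actually carries into the test before trusting that.

After dehydration, there are two dehydroalanines, one dehydrobutyrine and a thiol. Either cyclization consumes the thiol, so the iodoacetamide result argues against uncyclized material without distinguishing the products. Lanthionine keeps one dehydroalanine and the dehydrobutyrine. Labionin keeps only the dehydrobutyrine. A single adduct therefore identifies lanthionine only if the dehydrobutyrine in labionin is inert.

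The linear analogue seems to establish that, and dehydrobutyrine is generally the slower acceptor. But by the time my peptide meets mercaptoethanol, that residue sits in a bicycle beside a quaternary carbon. Its reactivity depends on how its double bond aligns with the adjoining carbonyl and nitrogen, and those constraints could change the alignment. Crowding might protect it, while twisting or relief of ring strain might activate it. The linear control lacks precisely these features.

Would an activated dehydrobutyrine give itself away through double addition? It could in lanthionine, but a batch consisting entirely of labionin could gain only one, and 72% might simply be its conversion after five hours. A mostly lanthionine batch with an inert dehydrobutyrine gives the same masses. I cannot even treat 28% as a guaranteed minimum, since incomplete addition to dehydroalanine would leave lanthionine among the unmodified molecules.

I am confident that the check cannot determine the fraction, though activation by the ring remains only a possibility. Making extra would not rescue the binding measurements, because the assumed labionin concentration could still be wrong by more than threefold.

I will hold the scale-up and have some existing, untreated batch hydrolyzed and derivatized for GC-MS, quantifying labionin and lanthionine against references. Then I will prepare 100 nmol divided by the measured labionin fraction, as recovered peptide. That could be close to 100 nmol, and the present data do not justify choosing 360.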